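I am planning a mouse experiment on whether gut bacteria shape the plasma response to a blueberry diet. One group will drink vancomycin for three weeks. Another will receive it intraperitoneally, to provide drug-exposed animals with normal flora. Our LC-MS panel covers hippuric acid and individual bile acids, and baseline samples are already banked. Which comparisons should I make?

First establish whether the injected mice keep normal flora. In rats, repeated intraperitoneal vancomycin can mimic oral dosing, reducing hippuric acid and secondary bile acids although the kidneys clear most of it. Mice need their own check.

Run a pilot with a vehicle for each route, repeated plasma sampling, and fecal drug and community measurements. Hippuric acid tends to drop whatever the route. Increased taurine-conjugated primary bile acids mark intestinal exposure more selectively, though unchanged levels cannot exclude it. If injection reproduces the oral loss of secondary bile acids, abandon it as your normal-flora reference.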